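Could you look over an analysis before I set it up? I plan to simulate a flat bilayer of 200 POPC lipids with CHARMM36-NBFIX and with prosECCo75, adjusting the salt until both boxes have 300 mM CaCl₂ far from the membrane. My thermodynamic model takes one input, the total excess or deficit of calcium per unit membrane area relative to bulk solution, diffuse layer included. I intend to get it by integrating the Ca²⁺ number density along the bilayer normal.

Your integral is the right calculation. Density profiles mislead when the question is how much calcium touches POPC, because these two models give similar curves even though NBFIX makes far fewer direct contacts. Your input, however, is a surface excess, and an ion contributes to that whether or not it touches a lipid.

1. Center the bilayer in every equilibrated frame, and average the calcium and water number densities along the normal, z.
2. Check that both level off far from the membrane, and take those plateaus as the bulk densities. If they are still sloping at the box edge, add more solution.
3. Calculate the excess per leaflet, relative to water, as Γ = ½ ∫ [ρCa(z) − ρCa,bulk × ρwater(z)/ρwater,bulk] dz, integrating over the whole box. Use the same water reference in your thermodynamic model.
4. Estimate the uncertainty from long, separate blocks of the trajectory.

A negative value simply means net depletion. Pass each force field's Γ to your model as planned.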